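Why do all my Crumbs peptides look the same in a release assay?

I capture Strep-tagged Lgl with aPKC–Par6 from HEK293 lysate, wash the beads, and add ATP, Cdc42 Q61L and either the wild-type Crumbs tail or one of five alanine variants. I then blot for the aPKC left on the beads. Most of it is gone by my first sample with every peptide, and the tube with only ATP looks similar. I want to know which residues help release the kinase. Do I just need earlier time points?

Best answer: Curves like these arise when isolation changes the starting complex. In cells, aPKC probably stalls on Lgl while holding the ADP from its first phosphorylation, and Cdc42 and Crumbs appear to hasten that ADP's departure. Washed complexes mostly act as though the pocket is empty, so ATP enters freely. Expect it to release about four fifths within minutes, even at 16 °C. Earlier sampling would only time a reaction that skips the regulated step, so put the ADP back first.

1. Incubate the washed beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring them to 16 °C. Try 10–15 minutes and leave the ADP in, verifying both choices yourself.
2. Take a zero sample. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately add 100 µM ATP. Avoid a long, warm regulator preincubation, which removes complex by itself.
3. Hold at 16 °C and sample at 2.5, 5, 10 and 15 minutes. Separate the beads at once, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
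4. Divide aPKC by Lgl, normalize to time zero, and fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Compare initial rates, k(1 − P), with ATP alone, using early slopes for slow curves.

The nucleotide state is inferred from limited kinetic data and may vary between preparations, so first run ATP alone with and without loading. Loading should strongly suppress release, and wild-type regulators should restore it. If a fast drop persists, load longer or raise the ADP.

Also include regulators without ATP, each regulator singly with ATP, and AMP-PNP, which should fail to replace ATP because phosphorylation is required. Ranking variants this way is untested. If yours still all match wild type, lower the peptide concentration, since 100 µM may be saturating.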